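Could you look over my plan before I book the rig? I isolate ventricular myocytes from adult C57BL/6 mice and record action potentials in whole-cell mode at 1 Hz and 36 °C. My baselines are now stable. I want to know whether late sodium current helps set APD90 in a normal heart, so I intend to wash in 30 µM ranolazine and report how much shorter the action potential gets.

In mouse ventricular myocytes, 30 µM ranolazine lengthens APD90 even while it inhibits late sodium current. Mice have almost no IKr, so the drug presumably acts on other currents, which remain unidentified. Your recordings would mix these effects together.

Put your question to the more selective blocker, eleclazine, at 10 µM. Expect shortening even in normal cells, which would suggest that their small basal late current delays repolarization.

1. Record baseline and drug in each cell, then calculate 100 × (drug APD90 − baseline APD90)/baseline APD90.
2. Measure APD90 − APD25 too, since only late repolarization may move.
3. Run vehicle cells for the same length of time to exclude drift.
4. Confirm block at the same concentration with one-second steps from −120 to −20 mV every ten seconds. Subtract the current left when N-methyl-D-glucamine replaces external sodium, integrate from 350 to 800 ms, and divide by capacitance.

The evidence for these directions is thin, so get your effect sizes from a pilot. If you keep a ranolazine arm, predict prolongation for it.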